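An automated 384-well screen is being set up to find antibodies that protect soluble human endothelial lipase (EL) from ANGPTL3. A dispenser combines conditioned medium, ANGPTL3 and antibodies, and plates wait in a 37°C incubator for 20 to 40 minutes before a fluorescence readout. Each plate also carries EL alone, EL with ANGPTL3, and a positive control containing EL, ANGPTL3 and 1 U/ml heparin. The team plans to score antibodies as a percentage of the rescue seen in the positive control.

**1. Give every plate wells containing only EL and heparin, and judge the positive control against those wells. Why is this necessary?**

Heparin prevents ANGPTL3 inhibition, but it can also make soluble EL lose activity faster. With half-lives of roughly 15 minutes in heparin and 25 without, a fully protected control would retain about 70% of the EL-alone signal at 20 minutes and about half at 40. It would seem partly inhibited, especially on later plates. Defining that signal as complete rescue would inflate antibody scores by an amount that depends on the queue. A time-zero correction cannot help, because the difference develops during the wait.

**2. How should the plates be run and scored?**

Use one enzyme pool, calculate its harvest heparin, and keep that carryover low and uniform. Dispense cold, adding heparin or antibody before ANGPTL3. Stagger the plates so that each spends equal time at 37°C, then read at room temperature and obtain blank-corrected linear rates.

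For the positive control, residual inhibition is 1 − (rate with heparin and ANGPTL3 / rate with heparin only), which should be near zero. Antibody wells have no added heparin, so their fractional rescue is (A − I)/(E − I). Here A is the antibody well's rate, I is the rate with ANGPTL3 only, and E is the EL-alone rate, all from the same plate.

**3. How can the team confirm this behavior on its own equipment?**

The expected half-lives are provisional, so the team should run all four control conditions for 0, 5, 10, 20, 30 and 60 minutes, including a heparin-free harvest to check carryover. A line fitted to ln(rate) against time, without near-background points, gives half-life as −ln(2)/slope. Curved plots call for interpolating the halfway time. Finally, some incubated EL-alone wells should receive heparin just before reading. An instant decrease suggests readout interference, while a deficit that appears only with warming supports faster inactivation.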